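Swap one amino acid on the surface of the signalling enzyme BRAF, and certain drugs grip it several times less tightly. That is awkward, because the swap is meant only to stop the enzyme forming pairs. A fading drug response may be blamed on lost pairing when less drug is bound.

Botanists meet similar trouble when they silence an immune receptor's partner, BAK1. Signalling drops, but so does the amount of the receptor, SOBIR1, possibly because it needs its partner for stability. In both fields, two losses are entered under one name.

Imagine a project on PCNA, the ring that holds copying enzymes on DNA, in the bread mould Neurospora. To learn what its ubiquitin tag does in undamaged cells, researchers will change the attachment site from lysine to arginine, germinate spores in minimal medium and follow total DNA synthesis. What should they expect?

They too are rebuilding a part with several jobs, any of which might suffer. The tag is their intended target, as pairing and signalling were, and the ring's everyday performance is the possible hidden loss. Copying may slow, making the tag seem more important than it is.

That remains a suspicion in mould. In fission yeast, though laboratories report differing results, this mutation can slow overall copying while removing the tagging enzyme, Rad18, hardly does. The altered ring is probably a little faulty. Losing the tag itself leaves subtler traces, including delayed late-copied regions and single-stranded gaps.

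The researchers should compare normal mould with strains lacking the site, the enzyme and both. They should credit the tag only with defects that both single changes produce and that combining them does not worsen.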